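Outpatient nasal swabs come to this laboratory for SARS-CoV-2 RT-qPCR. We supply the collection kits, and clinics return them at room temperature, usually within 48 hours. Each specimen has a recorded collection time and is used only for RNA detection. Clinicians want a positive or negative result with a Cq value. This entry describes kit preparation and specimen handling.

1. Add proteinase K before the kits leave, using 20 µL of 20 mg/mL stock plus 980 µL of nuclease-free water per tube. This step matters most, because waiting until receipt leaves nasal RNases active in transit and requires opening infectious specimens.
2. Mark a two-week expiry. The enzyme lasts that long at room temperature without buffer or additives.
3. Have swabs placed directly in the solution, and process them within three days. Longer or hot transport is untested.
4. Keep caps on for 30 minutes at 37°C followed by 30 minutes at 75°C, so that digestion and heating precede opening. Assume infectivity until inactivation is validated locally.
5. Purify the RNA before amplification, since skipping this delays Cq by a few cycles.
6. Verify these limits before clinical use, because they rest on little evidence. Compare dilutions of aged and fresh enzyme in a one-hour BSA digest on a gel. Follow low and higher virus spikes over three days at the worst transit temperature, including nasal fluid to reveal degradation. Finish by confirming agreement on paired patient swabs.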